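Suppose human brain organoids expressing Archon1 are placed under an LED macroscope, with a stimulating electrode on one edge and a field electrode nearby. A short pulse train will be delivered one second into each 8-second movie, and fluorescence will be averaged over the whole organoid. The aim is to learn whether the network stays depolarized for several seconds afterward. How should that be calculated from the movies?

The sought-after depolarization lasts for seconds, long enough to be confused with a moving baseline. Archon1 recordings from lamp- or LED-lit mouse cortical slices can sink by several percent within 3 seconds. Organoids may behave differently, but laser-lit single cells cannot settle the matter, so the baseline has to be measured here.

Express a movie as fractional change from its first frames. It then reads m(t) = v(t) + d(t), where v is the response and d is drift. One curve cannot fix two unknowns.

An 8-second movie of the same field under the same light, with no pulses or spontaneous bursts on the field electrode, gives b₁(t) ≈ d(t). Note its initial brightness and its absolute and percentage fall. It follows that v(t) ≈ m(t) − b₁(t).

Drift need not repeat exactly, so acquire another quiet movie, b₂. It contains no response, which makes b₂ − b₁ an estimate of the subtraction's error.

Accept a sustained optical response where m − b₁ far exceeds that error. Otherwise, leave the depolarization unclaimed until an electrical recording confirms it.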